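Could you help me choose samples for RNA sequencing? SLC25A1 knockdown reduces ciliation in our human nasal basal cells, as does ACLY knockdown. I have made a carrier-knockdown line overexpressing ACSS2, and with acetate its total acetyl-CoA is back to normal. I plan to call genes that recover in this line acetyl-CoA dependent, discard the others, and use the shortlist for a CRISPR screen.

Your reference line has recovered only a whole-cell metabolite reading, using a different source. ACSS2 plus acetate can push ciliation below the knockdown alone, so your filter could discard the very genes you want. Distinct acetyl-CoA pools may explain this, though harm from overexpression remains possible.

Build the shortlist on restored citrate.

1. Express SLC13A5 in knockdown cells, since airway basal cells barely make this importer. Culture them with and without citrate, and verify uptake.

2. Add knockdown-resistant SLC25A1 and transport-dead R282H arms, matched for protein.

3. Before sequencing, check FOXJ1 promoter accessibility and H3K27 acetylation two days after airlift. Bank RNA then, and score cilia, FOXJ1 mRNA and goblet cells in sister inserts at three weeks.

4. Prioritize genes that fall in both knockdowns and recover with wild-type carrier and with importer plus citrate, relative to R282H and importer alone. Accept incomplete recovery.

Analyze ACSS2 separately, crossing enzyme with acetate in control and knockdown cells after checking basal acetate. Never exclude a gene because that arm fails to restore it.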